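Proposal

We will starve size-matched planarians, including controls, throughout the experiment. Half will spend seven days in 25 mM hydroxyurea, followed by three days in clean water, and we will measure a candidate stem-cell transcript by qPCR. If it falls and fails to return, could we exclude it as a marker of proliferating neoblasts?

Review

Feeding differences would ordinarily worry me, but all animals are starved alike. More troubling is interpreting silence after a severe exposure, because cumulative harm can leave cells unable to answer. Yeast given sorbitol plus mating pheromone often die, nobody knows why, and their missing reporter signal resembles pathway suppression. If your neoblasts are disabled, you would exclude a genuine marker.

Juvenile liver flukes show why this regimen cannot be presumed reversible. Three days after washout they are growing, yet nuclei with EdU-labelled DNA remain scarce, so neoblast transcripts should stay low. Planarians may differ, so measure DNA synthesis and established markers beside controls on days seven and ten. Retain the candidate if it stays down with them. Insist on rebound only after finding a dose that demonstrably lets proliferation recover.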